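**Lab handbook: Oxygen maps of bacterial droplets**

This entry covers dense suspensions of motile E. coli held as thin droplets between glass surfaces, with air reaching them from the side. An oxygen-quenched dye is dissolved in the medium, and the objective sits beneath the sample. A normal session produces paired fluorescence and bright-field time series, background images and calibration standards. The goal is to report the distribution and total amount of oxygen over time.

1. **Predict whether the centre will go anoxic.** Compute L = √(D·c_sat/(k·n)) from oxygen diffusivity, saturation concentration, uptake per cell and cell density, respectively. Take k as 4×10⁴ molecules per second in buffer or 3×10⁵ in rich medium. Expect a core if the radius exceeds L.

2. **Trace the dense core from bright field and verify immotility at high magnification.** Oxygen-starved cells sink into a scattering layer that dims the dye just as oxygen would, so the boundary needs evidence independent of fluorescence.

3. **Retrace it in every frame.** Cores can develop in minutes and may wear away over about an hour.

4. **Mask the core and record it as inferred anoxic.** This is the essential step. Density-matched mixed standards contain no settled layer, and transmitted light averages over depth, so neither reliably rescues these pixels. Without a core, keep the entire droplet.

5. **Average background-corrected shell intensity by distance from the edge.** Swimmers remain vertically mixed, so calibration applies here. Flag the dense interfacial band, as it may scatter.

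6. **Convert with c/c_sat = (F₀/F − 1)/(F₀ − 1).** F is intensity divided by the air-saturated signal, and F₀ is its anoxic value. The equation assumes linear Stern–Volmer behaviour, so substitute an empirical curve when standards deviate.

7. **Sum oxygen over the shell only.** Core pixels would add oxygen that is not there.

8. **Inspect the profile.** Look for an initial shell width near L and roughly zero oxygen at the core boundary. An inward rebound is optical, since glass is impermeable. Allow an undersaturated edge, because interfacial transfer can be slow.

9. **State the limits.** Direct core measurement requires a readout such as lifetime imaging. The inference may fail with open droplets, permeable walls, anaerobic swimmers or cells immobilised by something else.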